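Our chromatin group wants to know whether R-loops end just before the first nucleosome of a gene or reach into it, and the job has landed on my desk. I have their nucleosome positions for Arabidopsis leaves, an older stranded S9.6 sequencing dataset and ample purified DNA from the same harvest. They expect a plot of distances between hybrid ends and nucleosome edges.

Every distance I plot will inherit any error in the hybrid end. A nucleosome covers only about 150 bp, so an edge set by a distant restriction site could reverse my answer. I need cuts made at the structure itself.

That makes the enzyme my biggest decision. Mung bean nuclease strips off the free strand and opens the junctions with little loss of hybrid. I could borrow S1, but its boundaries are displaced and its strand-resolved maps are less reliable. There is no established offset that I could subtract afterward.

So I will set up 100 µl containing the DNA and 5 U of mung bean nuclease and leave it at 37 °C overnight. Phenol-chloroform extraction, sonication to around 250 bp, S9.6 pulldown and a single-stranded library follow. I will measure from positions where many reads begin.

Before plotting, I want to see RNase H abolish the signal and a synthetic junction map correctly, since nucleotide-level accuracy is not broadly established. My legend will explain that these ends are population averages.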